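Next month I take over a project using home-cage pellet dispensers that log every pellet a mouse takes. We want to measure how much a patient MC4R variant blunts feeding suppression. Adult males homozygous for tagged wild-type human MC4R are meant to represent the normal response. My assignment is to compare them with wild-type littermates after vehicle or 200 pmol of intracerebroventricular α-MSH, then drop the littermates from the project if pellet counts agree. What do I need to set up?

I need to add a 40 pmol α-MSH condition before anyone drops the littermates. Males with two copies of tagged human MC4R suppress feeding normally at around 200 pmol but do not respond to a fifth of that, although littermates do. Counting pellets measures the same behavior as weighing chow, so the assigned comparison would approve a reference line that is already less sensitive. We might later blame the variant for a weak response that its control shares.

I will prepare 20 and 100 pmol/µL solutions in artificial cerebrospinal fluid and give 2 µL of either, or vehicle, two hours before dark. From the logs I will take the next five hours of pellets and divide by that mouse's count for the matching window a day earlier.

The smaller dose has to work in littermates, and I will increase it if it doesn't. The deciding statistic is the genotype-by-dose interaction. If the humanized males underperform only at the smaller dose, I will record reduced sensitivity and run the variant study with all three genotypes.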